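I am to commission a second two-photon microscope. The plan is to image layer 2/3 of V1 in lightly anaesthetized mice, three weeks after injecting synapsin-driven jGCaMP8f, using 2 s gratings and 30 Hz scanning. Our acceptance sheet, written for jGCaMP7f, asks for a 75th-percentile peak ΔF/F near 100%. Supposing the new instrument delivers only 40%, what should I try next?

Before touching the optics, I notice that the pass mark and the test specimen belong to different classes. A standard quietly carries the typical size of whatever it was built on, so a naturally smaller class looks defective. Behavioural researchers meet this when they expect nursing mice with pups to bury marbles as other mice do, although healthy mothers in that setting bury almost none.

My equivalent of those mothers is the new indicator. I could spend weeks realigning a sound microscope, or turn up the laser until I damage tissue.

With this protocol, jGCaMP8f peaks at roughly 0.4 times the jGCaMP7f value, even though its single-spike response is larger. So 40% is about right. Samples 33 ms apart miss short peaks, and quicker decay probably limits summation as well. I will first image the same mice on our established microscope, matching gratings, frame rate and analysis. To gauge missed peaks, I can scan a narrow field at 120 Hz and compare it with every fourth frame, treating blank periods identically. Faster scanning may not restore 100%, so I will rewrite the sheet around the matched jGCaMP8f measurements.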